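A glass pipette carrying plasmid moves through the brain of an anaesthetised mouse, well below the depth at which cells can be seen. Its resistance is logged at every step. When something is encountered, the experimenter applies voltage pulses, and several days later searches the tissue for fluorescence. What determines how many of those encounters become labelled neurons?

Labelled cells equal contacts × fraction that are neurons × fraction that survive and express.

Contacts register because membrane obstructs current. An 8–10% resistance rise suffices, so stop there.

Other objects also obstruct current, so require spikes, evoking them from silent cells with 10–200 nA for 2–5 ms.

The last factor is invisible during surgery and can approach zero with saline or ACSF, cancelling everything else. Therefore carry the plasmid in potassium gluconate internal solution. Sodium entering permeabilised cells might explain the difference, but that is untested. With evidence this limited, measure expression in two or three brains before expanding.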